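Dear student,

Can a measurement grow without any more of the thing it measures? The ALPS index in brain MRI estimates left–right water movement alongside blood vessels. Nerve fibres crossing in that direction add to the same signal, so a region with more crossings scores higher without any extra movement along its vessels. Any score with a second contributor can flatter the samples that have more of it. Now consider your plan.

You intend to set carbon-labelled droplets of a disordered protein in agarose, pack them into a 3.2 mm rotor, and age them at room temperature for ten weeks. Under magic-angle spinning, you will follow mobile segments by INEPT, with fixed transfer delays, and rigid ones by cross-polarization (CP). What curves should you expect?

You are comparing intensities across ages at which the material may move differently. When a signal depends on motion as well as amount, the livelier sample looks more plentiful. INEPT is your index, and faster tumbling is your crossing fibre, since it lets more signal survive the transfer delays. An old sample could therefore seem to have regained liquid protein.

The timing has to come from experience. Solid can appear within hours, while INEPT dips by about a tenth over two days. Over weeks, INEPT can then sharpen and climb above its starting value, even after CP levels off, probably because the remaining liquid protein tumbles faster. Laboratories report mixed results, so check this in your construct.

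Sketch a separate curve for each signal, and don't force INEPT to decay. Record both immediately after packing, repeatedly for two days, and onward past the CP plateau. Measure proton and carbon T2 early and late, and divide each INEPT area by exp(−tH/T2H − tC/T2C), where tH and tC are the total transfer delays. If motion explains the gain, this should remove it.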